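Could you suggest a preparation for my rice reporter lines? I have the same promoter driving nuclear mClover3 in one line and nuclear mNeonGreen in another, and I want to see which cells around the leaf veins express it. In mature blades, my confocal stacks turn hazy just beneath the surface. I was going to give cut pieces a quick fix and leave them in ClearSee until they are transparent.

Treat the two lines differently. Survival in ClearSee depends on both protein and fixation, and a quick fix can leave transparent leaves whose expressing cells look negative. Although 1.5 hours suffices for mTurquoise2, mKOκ and tdTomato, it is inadequate for either of yours.

Your mClover3 needs both scraping and three hours of fixation. Scrape the wet adaxial surface two or three times with a razor. Cut 5 mm pieces into fresh 4% formaldehyde with 0.1% Silwet L-77. Fix under vacuum at room temperature, releasing and reapplying it five times initially, then every 15 minutes. Wash twice in PBS for one minute each. Clear with gentle agitation for four days to four weeks, depending on leaf age, changing ClearSee every one to three days.

Image mNeonGreen alive, because neither scraping nor overnight fixation preserves it adequately. Mount a scraped 4 cm segment in PBS, scraped face towards the objective.

This guidance is qualitative, so first compare live, freshly fixed and cleared pieces of one positive leaf at matched settings and depth, alongside wild type.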